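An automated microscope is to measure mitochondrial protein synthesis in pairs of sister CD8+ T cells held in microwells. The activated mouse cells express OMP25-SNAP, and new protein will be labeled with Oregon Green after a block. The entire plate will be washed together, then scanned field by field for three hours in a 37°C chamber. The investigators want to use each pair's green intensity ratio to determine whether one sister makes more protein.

Let S(t) be a cell's intensity minus that of tag-negative cells imaged at the same time. Defining retention as R(t) = S(t)/S(0) gives, for sisters A and B:

S_A(t)/S_B(t) = [S_A(0)/S_B(0)] × [R_A(t)/R_B(t)]

The first factor estimates relative synthesis, while the second reflects turnover. Assume, purely for illustration, exponential loss at rates k_A and k_B. The second factor becomes exp[−(k_A − k_B)t], so equal producers with unequal turnover look increasingly different as the scan proceeds.

Unequal loss is known from flow cytometry of these cells. Essentially all once-divided cells label, but autophagy clears a subset's signal after two hours at 37°C. A heated stage gives it the same opportunity.

Whatever the decay's shape, R(0) = 1, so the first image should follow washing immediately. Confirm that it clearly exceeds tag-negative and freshly blocked wells. Then measure R at 30 and 60 minutes with 20 nM bafilomycin A or vehicle, using identical exposures. Higher R with the drug indicates lysosome-dependent loss.

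Label small, staggered batches, and calculate synthesis ratios from each batch's first images.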